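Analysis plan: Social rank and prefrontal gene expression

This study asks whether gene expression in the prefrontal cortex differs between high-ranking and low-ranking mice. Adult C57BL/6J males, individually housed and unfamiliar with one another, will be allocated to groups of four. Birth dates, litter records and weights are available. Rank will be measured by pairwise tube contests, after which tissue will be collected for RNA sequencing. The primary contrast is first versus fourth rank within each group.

A gene list based on one week of tube contests alone could compare mice whose labels would have swapped the next day. Real differences would be diluted, and a null result would say little about rank. Strangers meeting only in the tube tend to remain unsettled over that period, probably because they have too little territorial interaction. We will therefore establish hierarchies before measuring them.

1. Groups will contain males from different litters, within two weeks of age and about two grams. Single housing will begin five to seven days beforehand and continue throughout.
2. Before any tournament, every pair will meet once in each male's home cage for 30 to 60 minutes under dim red light. These twelve encounters take about six days and are the essential step.
3. Observers will time fleeing, avoidance, curling up and upright fending. Relative defensiveness will be A/(A+B), where A is the animal's duration and B is his opponent's. Higher values should predict lower rank. Raw durations predict less well, and attacks and weight will not serve as proxies.
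4. Tube testing will last at least seven days, with two daily round robins and the order reversed in the second. Elo ratings will track trajectories.
5. Stability between round robins will run from zero, when all ranks change, to one, when none do. Pairwise consistency will count consecutive repeated outcomes, reset to zero on reversal and capped at four. Both will be compared with coin-flip simulations.
6. Tissue will be collected only from groups exceeding chance with ranks unchanged for at least four round robins. We will inspect fourth place separately, since it may be less steady than first. Expression models will include group as a blocking factor.

Support comes from one laboratory, and others' findings are mixed. We will verify reversal rates in our first groups before committing to sequencing.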